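Material that hasn't been stabilised keeps changing, so a late look overrepresents its late forms. Today's reading had an example. Some proteins form droplets after losing their solubility tag, and these become harder to dissolve with arginine as they age, probably through internal rearrangement. Testing only day-old droplets, I might think they had always been intractable.

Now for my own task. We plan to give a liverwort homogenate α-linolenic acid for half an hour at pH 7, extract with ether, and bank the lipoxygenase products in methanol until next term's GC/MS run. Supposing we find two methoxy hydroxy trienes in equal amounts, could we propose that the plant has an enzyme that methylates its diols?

I would again be seeing only the aged state. An epoxide could be my young droplet, and the methoxy compounds its later form, leaving us hunting a nonexistent enzyme. The difference is that my solvent would be a reactant, so replacing it should help.

The 15,16-epoxytriene from this fatty acid apparently outlives leukotriene A4 by enough to get through such an incubation and extraction. Left in methanol, it slowly gives a 1:1 pair of 9-methoxy-16-hydroxy artifacts. In liverwort I can only suspect this.

I'll arrange one immediate analysis with minimal methanol contact, and split the remainder between methanol and dry acetonitrile, under argon at −80°C. If the pair increases in methanol and is absent from acetonitrile, I'll report solvent adducts of a surviving epoxide.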